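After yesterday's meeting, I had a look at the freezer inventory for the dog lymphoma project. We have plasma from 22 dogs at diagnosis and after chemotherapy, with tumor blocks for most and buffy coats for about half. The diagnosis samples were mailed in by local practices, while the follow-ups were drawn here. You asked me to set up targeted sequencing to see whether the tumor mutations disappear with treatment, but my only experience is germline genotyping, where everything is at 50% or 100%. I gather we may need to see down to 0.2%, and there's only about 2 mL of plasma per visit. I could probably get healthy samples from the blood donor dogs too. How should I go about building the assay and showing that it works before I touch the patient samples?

I'd build a tumor-informed capture panel with duplex molecular barcodes (UMIs), tracking 10 to 30 mutations per dog. If 2 mL yields 10 ng, 0.2% is only about eight mutant copies per site before losses, so combining sites matters.

1. Practice on donor plasma first, checking cell-free DNA yield and size.
2. Check the mailed samples' tube types and delays. White cell lysis dilutes tumor DNA at diagnosis and could understate the response, so plan to check fragment sizes and report mutant copies per mL too.
3. Exome-sequence tumors and matched normals, using cheek swabs or uninvolved tissue where buffy coats are missing. Pool clonal mutations into one panel. Without blocks, try diagnostic cytology slides.
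4. Dilute one donor's cell-free DNA into another's so distinguishing SNPs, included on your panel, sit at 1%, 0.5%, 0.2%, 0.1% and zero. Use patient-like inputs and start around 25,000x raw depth.
5. Measure background in 10 to 20 donors using a consensus-based somatic pipeline, then fix your calling rules.
6. Require at least 19 of 20 detections at 0.2%, with clean independent negatives, before running each dog's visits together.

For only one or two mutations per dog, droplet digital PCR is simpler. Either way, report each negative with its own detection limit, based on molecules recovered.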